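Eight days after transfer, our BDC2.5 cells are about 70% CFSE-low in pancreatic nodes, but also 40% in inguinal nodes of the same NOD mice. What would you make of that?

Most likely the cells divided in the pancreatic nodes and then recirculated. Eight days is ample for that, so the inguinal result needn't mean antigen is presented there. I'd consider these explanations in order:

1. Recirculating cells should be mostly highly divided and CD69-negative in inguinal nodes, with early divisions and CD69 concentrated in pancreatic nodes. Check your existing plots for that pattern.
2. The CFSE-low gate may include host cells, which matters most where donors are rare. Use a congenic marker such as Thy1.1 and check a mouse given no cells, since Vβ4 alone also picks up host cells.
3. The cells may be dividing without local antigen. Lymphopenic recipients, such as NOD.scid or irradiated mice, support this in all nodes, and previously activated donor cells can keep cycling. Sort CD25-negative, CD62L-high, CD44-low cells and co-transfer polyclonal CD4 cells labelled with another dye.

The quickest test is to transfer about a million naive cells and harvest at 72 hours, when division should be largely confined to pancreatic nodes. If you need day eight, give FTY720 at about 1 mg/kg daily, starting a day after transfer, to block egress. Loss of the divided inguinal population would confirm recirculation. Compare absolute numbers too, because 40% in an inguinal node may represent very few cells.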